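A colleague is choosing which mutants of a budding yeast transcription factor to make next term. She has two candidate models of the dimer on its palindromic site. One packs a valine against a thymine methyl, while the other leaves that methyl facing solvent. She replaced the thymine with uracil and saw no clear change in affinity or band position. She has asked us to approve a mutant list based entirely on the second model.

The only evidence against the valine model comes from DNA lacking the methyl, and nobody has checked that the protein binds that DNA in the usual way. Removing the group could permit a distortion that repays the lost binding energy. Both models can thus explain her affinity, and a local distortion need not move the shifted band. The mutant list should wait for the following work.

First, she should prepare T:A, U:A, C:G and 5-methyl-C:G versions of the site in duplexes around 60 base pairs long, altering just one half-site. She should measure replicate dissociation constants for the whole set, using competition with the labeled native site if any complex is unstable in the gel.

Next, she should obtain two estimates of the methyl's worth, RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], with RT equal to 0.59 kcal/mol at 25 °C. An effect counts only if it exceeds replicate error.

Finally, she should run DNase I footprints on the thymine, uracil and methylcytosine duplexes, each labeled at one end of one strand, without protein and at saturation. Comparing the free DNAs first reveals intrinsic cleavage differences. Protection of the unaltered half-site verifies occupancy, and differences confined to bound lanes indicate a changed complex.

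Rescue by methylcytosine with a native footprint would keep the valine model in contention. A changed uracil complex would disqualify her original argument against it. Specific binding throughout, matching footprints and no effect in either pair would favor the exposed methyl. Loss of specific binding to both cytosine duplexes would decide nothing, since other features of the base pair may be required.

Even rescue would not identify the valine or prove contact, because methyls also affect DNA shape. Nor does DNase I reveal every distortion. How often compensation occurs is unknown, but these checks cost much less than a term of misdirected mutagenesis.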